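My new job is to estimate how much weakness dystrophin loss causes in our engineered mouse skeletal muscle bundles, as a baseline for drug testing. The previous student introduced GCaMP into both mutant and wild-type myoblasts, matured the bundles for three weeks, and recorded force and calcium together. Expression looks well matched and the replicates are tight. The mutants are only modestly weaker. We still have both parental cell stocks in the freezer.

I need sensor-free bundles before trusting that gap. Three weeks of Ca²⁺ binding could have protected the mutants while weakening the controls, however well expression matches. The evidence comes from one cardiac patient background, so I must test it here.

I will grow untransduced, empty-vector and sensor bundles of both genotypes across batches. With R = mean mutant force / mean wild-type force, my baseline is 1 − R from untransduced bundles. If R(sensor) / R(empty vector) is convincingly above one, the sensor masks weakness. Meanwhile, I will label the existing deficit as conditional on GCaMP.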